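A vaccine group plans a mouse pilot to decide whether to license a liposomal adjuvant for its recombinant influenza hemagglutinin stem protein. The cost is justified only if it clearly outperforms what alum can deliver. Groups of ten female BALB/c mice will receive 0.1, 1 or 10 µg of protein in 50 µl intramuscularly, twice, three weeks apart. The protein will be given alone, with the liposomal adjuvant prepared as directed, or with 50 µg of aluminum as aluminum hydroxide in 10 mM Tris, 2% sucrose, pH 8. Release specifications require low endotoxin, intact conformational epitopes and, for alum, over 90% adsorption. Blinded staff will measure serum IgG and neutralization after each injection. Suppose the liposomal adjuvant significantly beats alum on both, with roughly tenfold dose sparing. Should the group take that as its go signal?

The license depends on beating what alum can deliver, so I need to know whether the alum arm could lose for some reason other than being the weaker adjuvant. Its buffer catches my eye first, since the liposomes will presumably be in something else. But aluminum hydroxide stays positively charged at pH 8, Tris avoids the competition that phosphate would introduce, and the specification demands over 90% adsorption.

All of that shows that the buffer is good for binding, whereas the license turns on potency. I need to know whether two alum preparations could pass these specifications and still immunize differently. Nothing in the release tests excludes it, and with only one alum recipe the pilot cannot reveal it. Even beating protein alone would show only that this recipe does something.

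I would have no way to predict from the design which ingredient matters. Experiments with stem protein suggest that salt does. Aluminum hydroxide in nearly salt-free Tris and sucrose can give weak responses in mice, while a version with physiological salt does much better at the same pH and similar adsorption. The reason is unsettled and it may not hold for other antigens, but this is the very kind of protein and buffer the group plans to use. The apparent dose sparing could largely reflect a weak comparator.

The group should not treat that win as its go signal yet. I would add three groups of ten, receiving 0.1, 1 or 10 µg on the same alum with 140 mM NaCl in the final mixture, and confirm that the protein stays bound and intact. The license is justified if the liposomes clearly outperform those groups on both antibody measures.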